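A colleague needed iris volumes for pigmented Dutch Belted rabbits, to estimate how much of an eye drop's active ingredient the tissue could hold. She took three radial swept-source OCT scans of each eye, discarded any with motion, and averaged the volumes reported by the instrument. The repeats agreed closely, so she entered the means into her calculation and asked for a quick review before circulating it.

The volumes are not ready, because nobody has looked at the boundaries behind them. Iris pigment weakens the light before it reaches the root and back surface, and the pupil edge is hard to separate from the lens. Automatic outlines tend to leave that tissue out on every repeat, so close agreement says little about accuracy. In human eyes the loss can approach a tenth of the iris, while chamber volume barely moves. Any such loss would carry straight into her estimate of drug capacity.

She should reopen the scans and proceed as follows.

1. On each radial slice, carry the iris root out to its junction with the ciliary body. This deserves the most care, because it is the usual error and lies where a small area represents the most volume.
2. Carry the outline inward to the pupil margin and back to the outer border of the posterior pigment epithelium.
3. Place the angle recess at its true apex, since software often puts it on the ciliary body, and correct the front of the lens.
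4. Ask a second reader to check the tracing, as the root is uncertain even for experts.
5. Recalculate both volumes as V ≈ (π/N) Σ(A × r). For N evenly spaced full-width slices, sum over all 2N halves, multiplying each outlined area A by its centroid's distance r from the scan axis. Working in millimetres gives microlitres.
6. Revisit any eye whose iris became smaller or whose chamber changed by more than a few percent.

She should not borrow the 3-3.5 µL allowance used for older human eyes, which is not established for rabbits. If tracing everything is impractical, she can correct a representative subset, calculate corrected minus automatic volume for each eye, and apply the mean difference to the rest. Those values should be marked as estimates, with the spread carried into the drug calculation.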